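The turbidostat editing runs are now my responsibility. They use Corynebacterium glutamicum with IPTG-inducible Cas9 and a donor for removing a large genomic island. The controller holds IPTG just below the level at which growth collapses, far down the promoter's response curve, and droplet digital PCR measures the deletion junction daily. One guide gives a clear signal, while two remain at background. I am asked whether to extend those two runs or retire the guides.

I should do neither yet. By insisting on growth, the controller caps Cas9, possibly below what those guides need. Cells can outlast a much higher dose if it ends quickly. I will take uninduced cells into batch culture, give five times the arresting IPTG concentration for one doubling time, wash, and recover them on plates without IPTG. The Cas9-free parent must tolerate that dose. Since the benefit is unproven here, I will count survivors and compare junction signal in the recovered colonies with mildly induced cells plated likewise, then decide.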